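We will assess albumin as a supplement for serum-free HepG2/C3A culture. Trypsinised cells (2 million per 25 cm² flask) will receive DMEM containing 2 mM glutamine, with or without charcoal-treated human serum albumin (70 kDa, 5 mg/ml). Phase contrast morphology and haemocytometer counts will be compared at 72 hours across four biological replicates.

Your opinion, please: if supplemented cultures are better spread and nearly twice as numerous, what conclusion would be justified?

The comparison is a sensible one. Both arms share the same cells, trypsinisation, seeding density and basal medium, so a consistent difference can be assigned to the supplement. Spreading and cell counts are also relevant measures of how well an adherent line copes without serum.

One might ask whether adding a macromolecule could alter shape and number simply by raising oncotic pressure. At 5 mg/ml, a 70 kDa protein is about 70 µM, contributing roughly 0.07 mOsm to a medium of over 300 mOsm. Cells respond to the total osmotic difference across their membranes, and a shift of about 0.02% is far smaller than that caused by ordinary evaporation in an incubator. It could not plausibly produce visible spreading or a near doubling in number, so an inert polymer control is unnecessary for this purpose.

A count at 72 hours reflects the combined effects of attachment, survival and division. The result should therefore be described as a greater cell yield, which is the practical outcome that matters when choosing a supplement.

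Provided the difference holds across the four biological replicates, you would be justified in concluding that charcoal-treated human serum albumin at 5 mg/ml improves serum-free HepG2/C3A culture, giving better spreading and nearly twice as many cells at 72 hours as DMEM with glutamine alone.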